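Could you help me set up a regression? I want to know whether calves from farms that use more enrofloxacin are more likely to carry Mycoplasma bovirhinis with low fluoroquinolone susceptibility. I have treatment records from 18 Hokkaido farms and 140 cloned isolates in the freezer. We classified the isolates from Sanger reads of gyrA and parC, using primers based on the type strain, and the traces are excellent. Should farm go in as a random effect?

Yes, but repair the outcome variable first. Japanese isolates commonly carry a divergent homolog, parC′, that needs its own primers. About half of the Ser80 mutants may have the change only there, so your excellent traces could be hiding them and distorting any association with drug use.

1. Retrieve parC′ from field genomes by searching with ParC in tblastn, using genetic code 4.
2. Design homolog-specific pairs spanning codons 67–87 (Escherichia coli numbering), with 3′ ends on flanking differences. Sequence products from a carrier of both genes to confirm specificity.
3. Obtain separate gyrA, parC and parC′ results for every isolate. Repeat any test in which neither homolog amplifies.
4. Code a GyrA Ser83 change plus a Ser80 change in either homolog as low susceptibility. Code higher susceptibility only when all ParC homologs present are wild type.
5. Measure minimum inhibitory concentrations for other patterns and for a validation subset, including parC′-only mutants and predicted susceptible isolates, since parC′ has not been functionally tested.

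Then fit a logistic regression of the corrected outcome on enrofloxacin use, with a random intercept for farm.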